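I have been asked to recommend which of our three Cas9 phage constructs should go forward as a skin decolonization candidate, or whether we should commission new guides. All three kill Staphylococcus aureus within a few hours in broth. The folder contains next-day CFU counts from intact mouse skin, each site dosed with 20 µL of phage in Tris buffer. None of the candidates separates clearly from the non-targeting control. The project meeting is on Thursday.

Most people would start by ordering new guides, but I doubt these counts say much about guide quality. Those drops would have dried in something like 15 minutes. Even cells that received the DNA probably lacked the water to keep making Cas9, and any replacement guide would face the same problem.

Before ranking anything, I need a repeat in hydrogel at the same dose. I will check that a sterile, antimicrobial-free gel spares phage and bacteria, mix each dose in 10 µL with about 40 µL of it, and leave it wet across the patch. A pilot must show that moisture outlasts the slowest construct's broth killing time. Failing that, all groups get more gel or a non-absorbent cover, which I will also sample.

Each candidate's score will be the non-targeting gel's mean log₁₀ CFU minus its own. I will include blank gel, plus matching buffer groups, because the drying explanation is unproven and has little data behind it. On Thursday I will recommend postponing redesign until we have those scores.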